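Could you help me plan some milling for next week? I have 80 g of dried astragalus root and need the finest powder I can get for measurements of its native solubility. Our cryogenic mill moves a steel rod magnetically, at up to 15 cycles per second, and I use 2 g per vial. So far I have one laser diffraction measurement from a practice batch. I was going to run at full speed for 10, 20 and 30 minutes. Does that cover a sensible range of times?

Spend your first vials on rate, because your time series could level off well short of what the mill can do. Full speed delivers the most blows on paper, yet it can leave root around twice as coarse as an intermediate speed, and extra minutes do not reliably make up the difference. The rod may lack time to finish its travel, although that explanation has not been tested.

Begin with 2 g at 10 per second. Precool for 5 minutes, then grind for four periods of 3 minutes, cooling for 1 minute between them.

Next, repeat that program with new 2 g portions at 8, 12 and 15. Do not thin out this series. The optimum can be narrow enough that an error of two per second adds half again to the diameter.

Measure all four powders under identical diffraction conditions. Compare their surface-weighted means, D[3,2] = 1/Σ(vᵢ/dᵢ), with vᵢ being the fraction of volume in the size class of diameter dᵢ. Smaller is better. Look also at D90, the diameter below which 90% of the volume lies, to catch leftover coarse pieces.

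Now do your time series at the best rate, using four periods of 1, 2, 3, 4 or 5 minutes. Pick the earliest point where the curve flattens.

Finally, grind new loads at your chosen rate and the settings on either side. Rereading one powder will not reveal variation between batches. My suggested numbers have a thin basis, limited to a single material and instrument, so this confirmation matters. Redo the rate series if you switch vials, roots or sample mass.

You may hear that roasting gives a finer grind. Leave it out, since it changes the composition and the very solubility you want to measure. Should you lose your time for trials, four 4-minute periods at 10 per second are a reasonable fallback.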